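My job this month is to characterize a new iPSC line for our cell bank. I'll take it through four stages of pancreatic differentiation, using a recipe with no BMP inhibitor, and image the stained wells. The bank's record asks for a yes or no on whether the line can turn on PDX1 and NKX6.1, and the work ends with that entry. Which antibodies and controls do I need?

Double-positivity can mislead when it is used to predict beta-like cell yield. Without BMP inhibition, such progenitors can express intestinal CDX2 and respond poorly to endocrine induction. If I were approving a production protocol, I would measure CDX2 within NKX6.1+ cells and induce a sister well.

But this record asks only whether two markers come on, and CDX2 could not change that answer. I'll do the ordinary PDX1/NKX6.1 double stain with a negative control, and enter yes if the nuclei are clearly positive for both.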